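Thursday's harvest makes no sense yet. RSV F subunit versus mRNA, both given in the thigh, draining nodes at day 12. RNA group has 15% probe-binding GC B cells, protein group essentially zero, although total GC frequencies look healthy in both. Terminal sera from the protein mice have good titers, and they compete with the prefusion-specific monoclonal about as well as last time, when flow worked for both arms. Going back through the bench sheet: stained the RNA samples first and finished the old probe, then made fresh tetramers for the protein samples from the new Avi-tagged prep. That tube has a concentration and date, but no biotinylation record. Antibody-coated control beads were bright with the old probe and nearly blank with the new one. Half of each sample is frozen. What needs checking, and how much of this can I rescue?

The new prep was most likely never biotinylated, and you can probably rescue the whole comparison. The beads implicate the probe, while the sera and total GCs show that the protein mice responded. Keep the cells frozen until you have a working reagent.

1. Check biotinylation by gel shift. Boil the F in sample buffer, cool it, add excess streptavidin and run SDS-PAGE beside F alone.
2. If little shifts, treat with BirA, ATP and biotin, remove free biotin by size exclusion, and recheck.
3. If it shifts well, suspect leftover free biotin or a mixing error. Desalt and reassemble at your established ratio, adding streptavidin in portions.
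4. Test the prep with your prefusion-specific monoclonal. Poor binding means you need another batch, or commercial biotinylated prefusion F.
5. Confirm the finished probe on the beads and, ideally, spare immune cells.

Then thaw both arms together into warm medium with DNase and stain with one probe batch and a viability dye. Use two probe colors if possible. GC cells survive freezing poorly, so compare probe-positive fractions among thawed samples only, rather than against the fresh 15%.

Thursday's total GC frequencies and serology remain valid, but record the protein arm's zero as a technical failure. If too few GC cells survive, only the probe-binding comparison needs a new cohort.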